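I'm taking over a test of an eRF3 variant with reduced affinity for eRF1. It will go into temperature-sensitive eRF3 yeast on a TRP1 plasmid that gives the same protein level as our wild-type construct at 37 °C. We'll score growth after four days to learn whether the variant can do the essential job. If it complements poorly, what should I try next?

Most people would suspect low expression, but the matched protein levels dispose of that. I'm more concerned that we count an inactivated protein as absent, when it may still occupy sites that others need. Drugs against the kinase mTORC1 strand it on lysosomes, possibly crowding out a complex that starvation, which releases the kinase, brings in.

Here the lingering occupant would be host eRF3, and the contested site would be on eRF1. My variant could lose a contest that wild type wins, and I'd write off a serviceable protein. Labs disagree on this bias, and self-assembling residents can even hide defects, so good growth would need checking too.

Next I'll shuffle the same plasmids into a deletion strain, confirm by blot that only their products remain, and retest at 37 °C. If growth recovers, re-expressing the temperature-sensitive protein should impair it again, provided competition is responsible. Until then, I'll report only poor complementation in that background.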